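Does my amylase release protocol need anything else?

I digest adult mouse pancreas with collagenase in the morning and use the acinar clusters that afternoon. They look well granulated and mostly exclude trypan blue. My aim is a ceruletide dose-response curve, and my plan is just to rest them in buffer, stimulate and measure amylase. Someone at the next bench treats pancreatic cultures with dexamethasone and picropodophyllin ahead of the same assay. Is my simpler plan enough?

Yes, it is. That treatment is for acinar cells that have become duct-like during expansion as organoids. In those cultures, both drugs are given for days 0–4 and then removed, because they start redifferentiation but impede later maturation. Your clusters left the animal this morning and still have their acinar identity, so there is nothing to restore. Dexamethasone can even reduce Ptf1a in fresh acini.

Run the ordinary assay.

1. Wash the clusters gently in oxygenated HEPES-buffered physiological saline containing calcium, glucose, BSA and soybean trypsin inhibitor. Use wide-bore tips.
2. Let them recover for about 30 minutes at 37 °C, then replace the buffer to remove leaked enzyme.
3. Dispense equal aliquots, swirling often because clusters settle quickly. Save supernatant from a time-zero aliquot as background.
4. Add vehicle or ceruletide to replicate aliquots, covering roughly 1 pM to 10 nM, and incubate for 30 minutes at 37 °C.
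5. Chill the tubes, spin briefly and collect the supernatants. Lyse the pellets with detergent.
6. Measure amylase activity in both fractions within the assay's linear range, correcting for dilution and volume.
7. Calculate percent release as 100 × (supernatant activity − time-zero activity) / (supernatant activity + pellet activity), and plot it against log concentration.

Gentle handling will make the biggest difference, because damaged cells leak amylase and obscure the stimulated response. If release in the vehicle tubes is high, shorten the digestion and pipette less.

Expect the curve to climb to a peak and then decline at high ceruletide concentrations. That shape is normal for healthy acini. Repeat the curve on separate preparations, counting each mouse as one biological replicate.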